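# Detecting growth factor–induced H3 serine-10 phosphorylation

## A neighbouring mark can hide the response

In serum-starved human IMR90 fibroblasts, epidermal growth factor (EGF) induces histone phosphorylation that a conventional phospho-specific antibody can miss entirely. At 30 minutes, the detectable rise in H3 serine-10 phosphorylation (H3S10ph) occurs on tails that are also dimethylated at the adjacent lysine 9. This dual mark is called H3K9me2S10ph.

Dimethylation at lysine 9 blocks binding of at least one conventional H3S10ph antibody, Active Motif 39253, so its Western blot shows no detectable increase even as the dual mark rises. Other H3S10ph antibodies can share this blind spot, though the evidence for that is thin. Ordinary positive controls and phosphatase tests will not expose the problem, because they do not show that an antibody sees every phosphorylated form.

## Probe for the dual mark too

Use an H3K9me2S10ph antibody, such as Millipore 05-1354, alongside conventional H3S10ph. You need both because the dual-mark antibody does not recognize S10ph alone. Confirm their specificity on nitrocellulose spotted with unmodified, K9me2, S10ph and K9me2S10ph H3 tail peptides. Spots of 0.5 and 1 µg work.

In IMR90 cells, about 24 hours of serum starvation followed by 750 pM EGF for 30 minutes gives a detectable response. Confirm that cell cycle profiles match between conditions, since mitotic cells can dominate the signal. Normalize each mark to a loading control and its own vehicle mean, because raw intensities from different antibodies are not comparable.

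## Where the dual mark rises

The dual mark also rises in cycling IMR90 cells given EGF, and in human RPE1 retinal epithelial cells given EGF or platelet-derived growth factor. Whether it dominates the response beyond starved IMR90 cells, or at other times and doses, isn't established. Bulk assays could also miss a weak, brief or local rise in S10ph alone. A conventional antibody is fine for following S10ph on otherwise unmodified tails.

## Compare both antibodies in your cells

Results differ between labs, and some do detect growth factor–induced H3S10ph, including in fibroblasts, so check your own system. Blot the same vehicle and stimulated lysates, in replicate, with your usual H3S10ph antibody and the validated dual-mark antibody. A rise seen only with the dual-mark antibody means that your usual probe misses the response.

By default, run both antibodies, and do not conclude from a flat conventional blot alone that serine-10 phosphorylation is unchanged.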